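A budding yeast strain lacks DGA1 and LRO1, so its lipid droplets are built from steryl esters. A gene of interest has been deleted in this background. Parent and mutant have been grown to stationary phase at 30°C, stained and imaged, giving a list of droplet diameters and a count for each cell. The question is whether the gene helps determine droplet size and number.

Start from what produces each measurement. A droplet appears only when a cell has enough neutral lipid to package, and faulty packaging is hard to see when there is little to handle. At 30°C this strain makes few, small droplets, and some cells make none. Even losing seipin, a central assembly factor, changes little. Similar measurements are therefore expected whether or not the gene matters.

It follows that the cells need more steryl ester, which **growth at 37°C for 24 hours** supplies. The remaining steps follow from that choice.

1. You must show that a defect is detectable, so grow sei1Δ in the same background beside parent and mutant, with at least three biological replicates.
2. Dilute overnight precultures to OD600 0.1 in inositol-free synthetic medium with 2% glucose. Shake at 200 rpm for 24 hours at 37°C, keeping a second set at 30°C.
3. Heat injury could mimic a defect, so confirm viability and arrival at stationary phase.
4. Droplets lie at every depth, so stain with 1 µg/mL BODIPY 493/503 and take whole-cell confocal stacks, ideally at super-resolution.
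5. Neighbors merge in maximum projections, so threshold and apply a watershed. Keep objects of circularity 0.8–1.0, use the fitted ellipse's major axis as diameter, and inspect rejects for clusters.
6. Size about 1,500 droplets per genotype. Empty cells are informative, so include them when counting at least 100 cells.
7. Tiny and supersized droplets cancel in a mean, so compare distributions in 0.05 µm bins. Rank Gaussian and log-normal fits by Akaike's information criterion, where lower is better. The parent should be roughly Gaussian.

A negative result counts only if the parent gains droplets and sei1Δ is plainly abnormal. Warming also alters membrane lipids, so ester supply may not explain everything, and the gain in sensitivity is established only for seipin complex mutants.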